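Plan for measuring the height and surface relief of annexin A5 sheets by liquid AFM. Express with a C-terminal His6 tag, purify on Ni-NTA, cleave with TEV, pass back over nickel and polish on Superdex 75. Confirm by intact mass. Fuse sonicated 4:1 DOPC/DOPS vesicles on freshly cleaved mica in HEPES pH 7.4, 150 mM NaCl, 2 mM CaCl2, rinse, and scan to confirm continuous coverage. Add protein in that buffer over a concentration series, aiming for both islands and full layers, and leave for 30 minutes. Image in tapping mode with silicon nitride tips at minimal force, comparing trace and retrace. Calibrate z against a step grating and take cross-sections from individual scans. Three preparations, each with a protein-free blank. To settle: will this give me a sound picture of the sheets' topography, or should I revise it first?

Reliable AFM topography needs a flat specimen that stays put under the tip, so the first question is whether annexin A5 provides one here. It binds phosphatidylserine through calcium and assembles into trimers and two-dimensional crystals on fluid membranes. Your 20% DOPS and 2 mM calcium suit that process, and both lipids are fluid at room temperature. Mica can draw some DOPS into the lower leaflet, but enough should remain exposed, and the concentration series accommodates a shift in binding.

The construct could matter if a tag disturbed packing or added relief. TEV cleavage of a C-terminal tag leaves about six residues, but that terminus lies away from the membrane-binding face, and such a short, flexible tail is unlikely to change the height appreciably. Reverse nickel, gel filtration and intact mass deal with uncleaved protein, protease and aggregates.

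The height reference deserves the most thought. A complete sheet offers no baseline, while a hole reaching mica would add roughly four to five nanometres of lipid to the step. You confirm bilayer continuity first and aim for islands, whose edges should give a protein step of roughly two to three nanometres. Mobile protein between islands could reduce that apparent step, but this should show up as a dependence on coverage across your series. Full layers then provide the steadier surface for fine relief.

Finally, the tip could compress the protein or dislodge loosely held trimers. Minimal force limits this, and comparing trace with retrace reveals dragging. At 150 mM salt, electrostatic forces decay over roughly a nanometre or less, limiting false height differences between lipid and protein. Narrow depressions may look shallower than they are, which is an ordinary limit of tip size.

I see little risk of a misleading picture from these materials or steps, and I am fairly confident you will obtain sound heights and surface relief. Go ahead as planned.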